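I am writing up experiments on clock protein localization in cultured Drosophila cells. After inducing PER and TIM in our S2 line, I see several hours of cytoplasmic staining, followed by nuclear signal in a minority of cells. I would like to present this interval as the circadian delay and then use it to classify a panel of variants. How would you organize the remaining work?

First find out whether your cells are simply poor at importing the complex. PER travels with TIM, which depends on importin α1, and some sublines appear to make too little. That could lengthen your interval and make different variants look alike. The evidence is limited, so check directly.

Blot for importin α1, but give priority to transfecting wild-type PER and TIM with either empty vector or a fixed amount of constitutively expressed importin α1. Use the full-length protein, since removing its importin-β-binding domain impairs transport. Two days later, heat-shock for 30 minutes at 37°C. Fix hourly from zero to four hours, then at six and eight. Blind-score at least 100 cells per condition, separating nuclear from uniform staining.

If entry becomes earlier or more complete, report that import capacity limits your assay. Run the variants in that same subline with added importin, alongside unsupplemented wells in case excess conceals a mild defect.

Any remaining lag could include a real timing step. However, extra importin does not appear to alter period in flies, so reserve the word "circadian" until you have checked pacemaker neurons.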